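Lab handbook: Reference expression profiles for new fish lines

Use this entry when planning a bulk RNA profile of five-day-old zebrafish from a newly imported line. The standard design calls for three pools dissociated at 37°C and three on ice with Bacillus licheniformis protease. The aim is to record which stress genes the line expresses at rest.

1. Homogenize three additional pools immediately. Larvae digested on ice still transcribe heat shock genes, and if digestion is the trigger, as seems likely, both preparations share an artifact.
2. Label replicate digests and intact larvae for 30 minutes in darkness with 10 mM 4-thiouridine to mark new RNA. Keep unlabeled digests to measure background.
3. Alkylate the RNA, sequence it and compare T-to-C conversion rates. Labeling above the intact rate makes a gene suspect.
4. Confirm uptake in other genes, because failed labeling looks reassuring. Then record as resting expression only what matches intact larvae.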